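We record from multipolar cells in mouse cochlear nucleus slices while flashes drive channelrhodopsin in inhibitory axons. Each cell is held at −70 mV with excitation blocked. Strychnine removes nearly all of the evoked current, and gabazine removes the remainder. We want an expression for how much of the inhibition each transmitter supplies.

Measure both components' current-voltage relations in every cell, and compare slopes. Each receptor contributes I = g(V − E), so

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

The last factor cancels only if the reversals match. They can lie 10–15 mV apart and up to about 30 mV below calculated ECl, so −70 mV may hide GABA. Differentiating removes E: for locally constant g, dI/dV = g. Take slopes at one voltage from the strychnine curve (GABA) and control minus strychnine (glycine), then report g_GABA/(g_GABA + g_gly). Evidence for separate reversals is mixed, so check both zero crossings.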